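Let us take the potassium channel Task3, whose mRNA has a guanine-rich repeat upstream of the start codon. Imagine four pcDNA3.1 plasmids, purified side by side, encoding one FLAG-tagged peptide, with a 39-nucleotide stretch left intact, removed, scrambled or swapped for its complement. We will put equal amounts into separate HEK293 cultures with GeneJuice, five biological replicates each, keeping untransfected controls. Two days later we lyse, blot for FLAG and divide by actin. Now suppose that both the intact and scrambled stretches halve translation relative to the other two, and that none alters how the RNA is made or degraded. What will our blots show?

If these blots misled you while actin and the untransfected lanes looked perfect, the first step I would suspect is DNA delivery. Actin reports how much cell protein you loaded, and the untransfected lane identifies the FLAG band, but neither tells you how much plasmid reached the nuclei. A construct that entered cells half as well would look like one translated half as well.

To erase your effect, though, the intact and scrambled plasmids would both need to be delivered about twice as efficiently as the other two, consistently across five replicates. These plasmids share a backbone of over five kilobases, differ by only 39 nucleotides, and were purified together. GeneJuice complexes DNA with little regard for such a small sequence change. A poor preparation or a concentration error would carry through every replicate, but with parallel preparations I would expect differences of roughly 10 to 20%, with no reason for them to follow the sequence. That could shift the ratios a little without hiding a twofold effect.

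The other step those controls could miss is detection, because a saturated FLAG band would compress the difference and saturated actin would conceal uneven loading. Severe overexposure could matter, but a twofold range fits comfortably within an ordinary unsaturated exposure, and a short lysate dilution series will confirm that you are in it. Since all four plasmids encode the same peptide, its turnover, transfer and antibody binding should be alike. With RNA production and decay also equal, the amount accumulated at two days should track translation.

Your blots should therefore show a FLAG band of the same size for all four constructs, with the intact and scrambled versions giving about half the FLAG-to-actin ratio of the deleted and complement versions. Setting the deletion to 1, expect roughly 0.5 for intact, 0.5 for scrambled and 1 for the complement, with even actin and no specific FLAG band in untransfected cells.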